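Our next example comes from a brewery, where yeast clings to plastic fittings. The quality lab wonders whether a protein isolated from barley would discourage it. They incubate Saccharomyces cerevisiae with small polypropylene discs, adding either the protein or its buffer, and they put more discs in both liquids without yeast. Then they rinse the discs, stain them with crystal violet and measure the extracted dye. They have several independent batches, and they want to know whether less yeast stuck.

Remember that the dye can stain protein on a disc as well as yeast. You might hope to fix that by subtracting the disc that saw only protein. But a disc with yeast on it may carry much less of that background, perhaps because cells compete for the surface. Subtract the full amount and you can invent an antifouling agent. We don't know whether this protein and plastic behave that way, so plot all four raw groups. If protein alone gives more colour than protein plus yeast, the subtraction is plainly wrong. Less colour doesn't prove it right.

So give both sets of yeast discs one blank, the sterile buffer disc, and make sure untreated yeast stands clearly above it. Compare treated with untreated yeast across batches. Then report sterile protein minus sterile buffer on its own, as your interference control.

If treated discs are clearly paler, extra dye retention can't explain it. If they match the untreated discs, say that staining didn't detectably change. When the interference is big enough to hide a useful reduction, count the attached yeast.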